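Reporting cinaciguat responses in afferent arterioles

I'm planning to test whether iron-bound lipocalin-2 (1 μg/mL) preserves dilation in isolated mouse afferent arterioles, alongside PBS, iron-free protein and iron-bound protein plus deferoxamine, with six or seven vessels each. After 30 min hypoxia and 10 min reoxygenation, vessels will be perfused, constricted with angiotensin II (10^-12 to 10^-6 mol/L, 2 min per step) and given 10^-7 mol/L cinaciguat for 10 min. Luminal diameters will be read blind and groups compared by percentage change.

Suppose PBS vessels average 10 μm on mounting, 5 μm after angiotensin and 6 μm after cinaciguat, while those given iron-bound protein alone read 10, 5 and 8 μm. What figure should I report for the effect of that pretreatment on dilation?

A percentage change can mislead despite sound controls if the groups start from different levels of tone, or if its denominator is unstated. Here both groups start at 10 μm and constrict to 5 μm, so they have equal room to dilate. PBS vessels regain 1 μm and pretreated vessels regain 3 μm. That is 20% versus 60% of the constricted diameter and, because the diameter lost is also 5 μm, 20% versus 60% reversal of constriction. Relative to mounting diameter, the same gains are 10% and 30%.

The step that the four groups cannot check is the assumption that constriction would hold without cinaciguat, since every vessel receives it. To explain the difference, iron-bound lipocalin-2 would have to cause an extra 40% of the constriction to fade spontaneously in 10 minutes. That is unlikely, given identical constriction and the generally sustained response of afferent arterioles while angiotensin remains present. Vehicle time controls would measure any contribution.

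The figure to report is an increase of 40 percentage points in cinaciguat-induced dilation, from 20% to 60% of the angiotensin-constricted diameter, equivalent to an extra 2 μm. Percentages should be calculated for each vessel and then averaged, so the final value may differ slightly from this calculation on means, and the difference should carry its confidence interval. The response is three times that with PBS, but calling it fully preserved would require a normoxic comparison, and attributing it to iron depends on the iron-free and deferoxamine groups.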